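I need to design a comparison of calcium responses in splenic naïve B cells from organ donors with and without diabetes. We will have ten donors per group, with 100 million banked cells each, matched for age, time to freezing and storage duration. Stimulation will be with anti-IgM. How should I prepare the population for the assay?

Storage damage comes to mind first, but matched handling should keep it from favouring either group.

What matching cannot guarantee is that one selection rule yields the same cells in everyone. Markers only approximate identity, and when disease changes the neighbouring populations, it can change what slips through. In spleen, IgD+ memory cells with weak CD27 could enter my naïve fraction. Whichever group had more would drift towards the memory response, and I would blame altered signalling in naïve cells.

I am extrapolating from blood, where the evidence is itself inconsistent between laboratories. About 30% of an IgD+ CD27− gate can be memory and other non-naïve cells when it is drawn computationally from sequenced antibody tags (CITE-seq), and that share moves with disease. Physical fluorescence sorts look cleaner, about 95% unmutated on limited healthy-adult evidence, for no established reason.

I will begin with CD19, IgD, IgM, CD27 and CD38, and reserve part of every sorted fraction for receptor sequencing. Another pass through the cytometer would merely repeat my definition, while mutations per sequence should show whether the groups differ in memory content. If contamination is demonstrated, and only then, I will pilot CD20, CD21 and CD24 gates. They lose cells and have only computational backing, and because confounding survives them, unequal contamination would still need a sensitivity analysis.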